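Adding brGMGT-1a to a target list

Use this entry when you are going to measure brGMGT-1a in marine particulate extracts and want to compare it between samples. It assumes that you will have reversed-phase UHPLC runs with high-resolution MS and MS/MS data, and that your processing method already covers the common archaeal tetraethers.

1. Find brGDGT-1a (m/z 1022.010, about 3 ppm), because it anchors the search.
2. Inspect m/z 1019.994 in the following minute, then throughout the run. On one reversed-phase method, brGMGT-1a gives paired maxima about 0.4 and 0.7 minutes after the anchor. Copying the isoprenoid GMGTs, which precede their unbridged forms, puts you minutes too early.
3. Check each candidate against published MS/MS spectra, because brGDGT-1b has the same exact mass.
4. Integrate every peak that matches brGMGT-1a, including both maxima when both qualify.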